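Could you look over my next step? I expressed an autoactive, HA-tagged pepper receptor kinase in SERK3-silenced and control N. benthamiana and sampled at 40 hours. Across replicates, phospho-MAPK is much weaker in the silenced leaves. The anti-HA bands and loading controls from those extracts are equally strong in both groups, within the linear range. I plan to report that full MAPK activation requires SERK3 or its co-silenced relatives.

Your plan is sound. This kind of result becomes ambiguous when silencing a co-receptor also lowers the amount of receptor, since a shortage alone could weaken the response. That situation calls for dominant-negative variants and phosphorylation measured per unit of receptor. Your HA bands show that abundance held steady in the very extracts where MAPK activation fell, so that explanation does not apply.

Normalise phospho-MAPK to the loading control, compare the groups across biological replicates, and display the HA blot alongside. Then report the requirement as you have worded it.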